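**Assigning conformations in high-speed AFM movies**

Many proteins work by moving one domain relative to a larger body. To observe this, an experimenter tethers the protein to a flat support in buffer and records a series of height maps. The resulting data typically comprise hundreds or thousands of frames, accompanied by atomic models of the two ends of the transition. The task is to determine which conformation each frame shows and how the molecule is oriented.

The customary procedure selects the static simulated image that best correlates with each frame, but it overlooks motion between scan lines. That motion roughens the outline, and because all pixels count equally, the edges can outweigh the informative domain. Wrong states can win even with a known tip and restricted tilt. The remedy is to build this motion into training images.

1. Run molecular dynamics from points along the transition. Cluster the snapshots, aiming for RMSD below 2 Å within states and above 3 Å between them.
2. Render clean images of thousands of snapshots at the experimental pixel size, randomizing position, plausible orientation, tip radius (1–3 nm), and half-angle (5–30°).
3. Render a distorted partner for each, **drawing a fresh Gaussian displacement from the initial pose for every line**. Begin with standard deviations of 0.9 nm laterally, 2.5° in tilt, and 5° in-plane, capped at 1.2 nm, 5°, and 10°. Add 0–0.3 nm of white noise.
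4. Adjust the jitter until it covers the observed raggedness. Be generous, since distortion far beyond the training range can make about half the assignments wrong.
5. Train a vision transformer with a classifier and denoising decoder on at least a million min–max-scaled images. Minimize cross-entropy plus 100 times the mean squared error against the clean image.
6. Zero the background of real frames, then center, crop, and classify them. Only afterward, obtain orientation by fitting the assigned state's central structure to the denoised image.

Test on distorted images from held-out trajectories and merge confused states. In real data, look for preserved shapes, attention on the moving domain, plausible tilts, and populations consistent with other evidence, because experimental validation remains limited. Each protein requires its own training, and neither tip-induced deformation nor conformational change within a frame is modeled.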